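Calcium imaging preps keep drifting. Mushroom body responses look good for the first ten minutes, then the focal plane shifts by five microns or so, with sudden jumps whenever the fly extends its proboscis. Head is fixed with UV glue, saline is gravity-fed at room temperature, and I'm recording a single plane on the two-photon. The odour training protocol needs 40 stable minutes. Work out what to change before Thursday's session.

I'll immobilise the proboscis first, since extension pulls on the brain and explains the jumps. I'll fix it with a little UV glue or low-melting wax, keeping the antennae and palps clear. If training needs sugar feeding, I'll leave it free and rely on volume imaging.

For any remaining slow drift, I'll check these in order:

- The mount may be creeping. I'll glue dry cuticle in thin, fully cured layers and secure the thorax too.
- Temperature or bath level may be changing. I'll warm up the rig for an hour, hold flow at about 1 to 2 ml/min, and let each prep settle under the objective for 15 minutes.
- The brain may be swelling or shrinking, so I'll check that the saline is around 275 mOsm.

Before Thursday, I'll image fixed beads for 40 minutes, switching perfusion on halfway. Drift without flow implicates the rig, drift with flow implicates perfusion, and stable beads point to the fly or glue. Then I'll run one practice fly, cutting muscle 16 if the brain pulses.

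On the day, I'll take a reference stack and refocus against it between trials, ideally using a red marker. My fallback is five to seven planes about 2 microns apart, registered in 3D afterwards.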